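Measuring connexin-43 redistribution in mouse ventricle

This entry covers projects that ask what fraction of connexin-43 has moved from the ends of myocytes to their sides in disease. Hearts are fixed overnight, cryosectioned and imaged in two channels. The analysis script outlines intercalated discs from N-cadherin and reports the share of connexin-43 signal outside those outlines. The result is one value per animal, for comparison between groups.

1. Fix in plain 3% glyoxal (3.75 mL of 40% stock plus 46.25 mL PBS), omitting acetic acid and ethanol. This matters most. The acid in cell and brain recipes can lower cardiac N-cadherin contrast about sixfold, and overnight paraformaldehyde is similarly poor. The script then misses discs and counts their connexin-43 as displaced.
2. Perfuse with PBS followed by fixative, and immerse overnight at 4°C. Treat all groups alike so that fixation cannot mimic disease.
3. Wash and cryoprotect in 15% then 30% sucrose, one night each, to limit ice damage before sectioning.
4. Give sections an hour in PBS containing 0.5% Triton X-100 and 0.2% Tween-20 to admit antibodies, then block and stain.
5. Validate on healthy tissue, because the supporting evidence is sparse. Compare peak-to-valley ratios across discs with brief and overnight paraformaldehyde controls.
6. Confirm that the outlines capture every visible disc and its adjacent plaques, since the proteins overlap incompletely. Only then divide background-corrected connexin-43 outside the outlines by the total.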